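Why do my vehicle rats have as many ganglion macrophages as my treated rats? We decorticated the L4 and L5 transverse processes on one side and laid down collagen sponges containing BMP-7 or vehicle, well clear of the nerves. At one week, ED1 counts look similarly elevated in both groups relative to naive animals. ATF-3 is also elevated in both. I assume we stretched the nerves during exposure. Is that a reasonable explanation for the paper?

Your data cannot single out stretching, because all those rats also received collagen. A vehicle-soaked sponge can increase macrophages in nearby ganglia and spinal nerves even when it appears to sit clear of them. ATF-3 tells you neurons were stressed, but the exposure by itself can raise it just as much while attracting fewer macrophages.

To find out, repeat the experiment with an extra group that is exposed, decorticated and closed empty. Measure ATF-3 near day 1, and count ED1-positive cells per area in ganglion and nerve near day 7. Empty minus naive estimates the operation, vehicle minus empty estimates the implant, and BMP-7 minus vehicle estimates the added protein. If the implant adds macrophages without adding ATF-3, stretching alone is inadequate.

If more surgery is impossible, write: "Macrophages increased in both implanted groups, with no detectable additional effect of BMP-7. The vehicle-soaked carrier likely contributed, although our design cannot distinguish its effect from that of surgery."

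Keep the word "likely", as the supporting evidence is slim. Blaming collagen specifically, as opposed to its buffer, would also take a saline-soaked sponge group.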